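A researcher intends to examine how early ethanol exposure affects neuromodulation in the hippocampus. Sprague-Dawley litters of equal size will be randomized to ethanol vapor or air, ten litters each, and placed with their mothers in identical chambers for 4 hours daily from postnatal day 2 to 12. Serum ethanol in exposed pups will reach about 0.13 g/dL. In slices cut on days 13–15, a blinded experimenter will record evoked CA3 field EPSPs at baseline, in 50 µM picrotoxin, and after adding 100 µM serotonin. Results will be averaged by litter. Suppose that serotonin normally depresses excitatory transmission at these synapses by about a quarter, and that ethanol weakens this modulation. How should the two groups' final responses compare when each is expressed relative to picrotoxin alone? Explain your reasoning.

The straightforward expectation is that the ethanol group will retain the larger response. If serotonin depresses transmission by a quarter, field EPSPs from air controls should fall to about 75% of their size in picrotoxin alone. Weaker modulation would leave the ethanol group closer to 100%. For illustration, halving the effect would give roughly 88%, although the actual degree of weakening is not specified.

Picrotoxin is the appropriate reference because it blocks GABA-A receptors, which can itself change the response, possibly by different amounts in the two groups. Dividing by each slice's picrotoxin response isolates the further change caused by serotonin and scales out differences in absolute signal size.

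One thing that could undermine the interpretation is nutrition. If ethanol disrupted nursing, altered synapses might reflect underfeeding. This would require a sustained shortfall in milk, large enough to change serotonin's proportional effect. Here, however, pups stay with their mothers, litter sizes are equal, and there are 20 hours each day without vapor in which to feed. A serum level of 0.13 g/dL is well short of that expected to leave pups deeply sedated, and their mothers clear ethanol faster than neonates do. Substantial undernutrition is therefore unlikely, and a modest growth difference that merely made the EPSPs smaller would cancel in the ratio. Handling and chamber stress are shared by both groups, while randomization, blinding and averaging by litter provide a fair comparison with ten independent units per group.

The original expectation holds. **Air controls should finish at about 75% of their picrotoxin response, and ethanol-exposed litters should finish higher, nearer 100%,** because serotonin depresses their excitatory transmission less.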